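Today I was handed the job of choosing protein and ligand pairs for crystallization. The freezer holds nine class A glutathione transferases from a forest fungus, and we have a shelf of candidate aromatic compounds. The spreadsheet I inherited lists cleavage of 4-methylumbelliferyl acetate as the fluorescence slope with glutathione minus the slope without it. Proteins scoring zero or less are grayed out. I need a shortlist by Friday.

That subtraction catches my eye, because it treats glutathione-free cleavage as background. These enzymes can turn over the ester slowly alone, and glutathione quickens some while shutting others down. A gray row could be an excellent candidate.

I'll compare each condition with its own enzyme-free blank and keep proteins active in either. If blanks are missing, I'll rerun for an hour at 2 µM protein and 200 µM ester. After checking a mock purification for stray esterase, I'll choose pairs by inhibition of the glutathione-free reaction, ruling out quenching with product standards.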